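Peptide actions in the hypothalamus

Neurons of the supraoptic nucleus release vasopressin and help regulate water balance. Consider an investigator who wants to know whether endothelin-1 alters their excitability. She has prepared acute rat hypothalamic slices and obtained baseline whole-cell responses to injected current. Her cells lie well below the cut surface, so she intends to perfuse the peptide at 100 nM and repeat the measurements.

A generous dose also reaches the slice's blood vessels, which remain contractile. In amygdala tissue, endothelin-1 at 1 nM or above narrows vessels, destabilizes recordings and eliminates spikes, probably through tissue movement. Silence at 100 nM would therefore not establish neuronal signaling. Neither vehicle nor an antagonist settles the matter, since the former causes no constriction and the latter blocks vascular receptors too.

The investigator should first locate the vascular threshold. Adding 25, 50 or 100 µL of 100 nM peptide to 50 mL of perfusate gives 50, 100 or 200 pM. She tests each on a new slice while imaging a large nearby vessel. The working concentration is the highest that leaves the vessel unchanged and holds series resistance within 15% of baseline for 30 minutes. She then compares firing and threshold current with time-matched vehicle recordings.

About 200 pM is a reasonable expectation, but it comes from limited evidence in mouse amygdala. Her own imaging must decide the dose, and hypothalamic neurons may differ in both receptor and direction of response.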